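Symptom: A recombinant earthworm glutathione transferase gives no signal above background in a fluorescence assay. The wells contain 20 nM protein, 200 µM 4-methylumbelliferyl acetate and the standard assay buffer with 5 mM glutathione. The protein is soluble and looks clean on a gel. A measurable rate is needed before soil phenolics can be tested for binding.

Likely cause: Every well contains glutathione, and there is very little enzyme. Glutathione accelerates ester cleavage by some fungal class A transferases but hides it in others. Their turnover without it is only about 0.03–0.3 per minute, which nanomolar protein may not reveal. Treat this as a possibility to test, because an earthworm enzyme may need glutathione.

Remedy: Raise the protein to 2 µM in 30 mM Tris-HCl, pH 8.0, keeping the ester at 200 µM. Run one set without glutathione and one with 5 mM. Pair each with a matching protein-free blank, as the thiol attacks the ester itself. Record every minute for an hour at 355 nm excitation and 460 nm emission. An initial slope clearly above its blank in either set counts as activity.

Confirmation: Exclude host esterase with a mock purification, and check that product passes 2 µM. Titrate glutathione to separate true suppression from a signal buried in background. If cleavage proceeds without glutathione, measure phenolic inhibition under that condition, correcting for quenching with product standards.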